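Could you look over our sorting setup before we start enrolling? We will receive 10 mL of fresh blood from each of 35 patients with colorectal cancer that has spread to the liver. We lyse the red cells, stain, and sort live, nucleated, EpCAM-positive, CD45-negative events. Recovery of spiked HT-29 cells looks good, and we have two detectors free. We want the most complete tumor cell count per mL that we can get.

Change the CD45 gate first. Some circulating tumor cells carry CD45, possibly from leukocyte vesicles, and you would discard them. Your HT-29 cells start out CD45-negative, so their recovery conceals this loss.

1. Pool CD3, CD14, CD16, CD19, CD20 and CD56 in one lineage channel, leaving CD45 on its own.
2. Gate live, nucleated singlets, including leukocyte-sized cells. Set the EpCAM threshold using fully stained healthy blood and fluorescence-minus-one controls.
3. Sort EpCAM-positive events into three tubes: lineage-negative CD45-negative, lineage-negative CD45-positive, and lineage-positive.
4. Image the third tube, and ideally profile copy number, before counting or discarding anything in it. Tumor cells can also carry CD3, CD14 or CD16.
5. Check the second tube for doublets and stray leukocytes too, since its purity is not established.

Add the first two tubes to the verified cells from the third, and divide by 10 mL. Report each subset alongside its background in 10 mL of healthy blood. To test recovery, spike HT-29 cells cultured for about 16 hours across a permeable insert from leukocytes, after confirming that they gained CD45 and stayed lineage-negative.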